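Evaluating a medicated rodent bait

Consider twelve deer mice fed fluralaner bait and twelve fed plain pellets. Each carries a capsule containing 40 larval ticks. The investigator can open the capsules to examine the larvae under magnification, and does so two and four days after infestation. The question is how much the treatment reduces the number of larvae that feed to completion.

Measure success by collecting fed larvae. Cage each mouse separately above water, and search twice daily from infestation until feeding ends, at least through day 4. Efficacy is 100 × (C − T) / C, with C and T the mean replete counts for control and treated mice. Recalculate using nymphs after about eight weeks. State how many mice produced survivors, because a single poorly dosed animal may produce them all.

Differences between attachment counts tend to inflate efficacy, since many feeders go unseen and late arrivals conceal departures. Unchanged counts therefore never establish complete control.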